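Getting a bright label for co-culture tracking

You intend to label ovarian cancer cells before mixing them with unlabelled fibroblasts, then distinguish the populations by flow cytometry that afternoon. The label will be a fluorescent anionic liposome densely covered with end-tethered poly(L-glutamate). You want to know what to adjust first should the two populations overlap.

Check the attachment before adding more label. Dense poly(L-glutamate) tethering drops association to roughly a tenth of bare in one ovarian cancer line, and possibly others. Adsorbing the polymer over poly(L-arginine) lifts it to roughly ten times bare. Some tethers do help, including hyaluronan in CD44-rich liver cancer cells, so test each coating on your own line. Incubate bare, tethered and layered particles at equal lipid, wash, subtract background and normalise for particle brightness. If the tethered version trails, label with whichever alternative separates your populations better.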